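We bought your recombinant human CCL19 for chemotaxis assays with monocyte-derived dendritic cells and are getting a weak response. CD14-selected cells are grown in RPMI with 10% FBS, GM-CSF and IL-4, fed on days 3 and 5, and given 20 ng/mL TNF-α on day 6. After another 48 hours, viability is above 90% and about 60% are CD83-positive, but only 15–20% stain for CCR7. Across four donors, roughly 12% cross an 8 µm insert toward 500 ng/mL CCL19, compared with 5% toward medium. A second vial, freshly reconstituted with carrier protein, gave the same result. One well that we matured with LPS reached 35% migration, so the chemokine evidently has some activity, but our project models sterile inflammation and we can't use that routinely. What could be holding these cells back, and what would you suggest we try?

The likeliest cause is IL-4 left in the medium, which opposes TNF-α maturation and suppresses CCR7 more than CD83. Your second vial and LPS well suggest that the CCL19 and inserts are working, and LPS-induced CCR7 is much less sensitive to IL-4.

On day 6, collect the cells, including those floating, and wash two or three times, since even 1 ng/mL IL-4 can inhibit. Mature for 48 hours in fresh complete medium with 1000 U/mL GM-CSF and 20 ng/mL TNF-α, without IL-4.

If that isn't enough, add 1 µg/mL prostaglandin E2 (PGE2), ideally with 10 ng/mL IL-1β and 10–20 ng/mL IL-6. All are endogenous mediators, so they suit a sterile model. Keep PGE2 in frozen, single-use aliquots in DMSO or ethanol, since it degrades in water. It also suppresses IL-12p70, so if that matters to you, try multimeric CD40L instead.

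The gain varies, so split each donor's cells between TNF-α with and without IL-4, adding PGE2 and full cocktail conditions if needed. Stain CCR7 at 37°C, since cold staining can underestimate it, and test CCL19 at 10, 30, 100, 500 and 1000 ng/mL to find the optimum. Give each condition its own medium control, because IL-4 and PGE2 can increase random movement.

If CCR7 rises but migration stays weak, compare two and four hours in RPMI with 0.5% BSA, and check for cells stuck beneath the membrane.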